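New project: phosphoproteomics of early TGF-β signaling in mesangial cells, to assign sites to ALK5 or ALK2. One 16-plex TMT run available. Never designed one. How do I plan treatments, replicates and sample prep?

I'd run four conditions with four independent biological replicates at one time point: vehicle, TGF-β1, TGF-β1 plus ALK5 inhibitor, and TGF-β1 plus ALK2 inhibitor. Serum-starve overnight, pretreat for 30 to 60 minutes with 10 µM SB-431542 or 1 µM LDN-193189, then give 2 ng/mL TGF-β1 for about an hour. A single plex needs no bridge channel.

TGF-β activates ALK2 through ALK5, so sites lost with both drugs are candidate ALK2 targets, while those lost only with SB-431542 are candidate ALK5 targets. LDN-193189 can leave TGF-β-induced SMAD1/5 phosphorylation partly intact, so don't assign partly reduced sites to ALK5. It also inhibits ALK3 and other kinases, so confirm key hits by knockdown. If basal drug effects worry you, use five conditions in triplicate, adding LDN-193189 alone.

Pilot the doses and timing by blotting phospho-SMAD2 and phospho-SMAD1/5. If phospho-SMAD1/5 persists, add 0.125 to 0.25 µM SB-431542 to the LDN-193189 condition, titrating to clear it while sparing phospho-SMAD2, since these doses come from mammary cells. Then make low-dose SB-431542 plus TGF-β1 your fifth condition, to flag sensitive ALK5 sites. Check the real lysates before labeling.

Rinse quickly with ice-cold PBS and lyse in 8 M urea with phosphatase inhibitors, processing one complete replicate set at a time. Reduce, alkylate, digest with Lys-C and trypsin, and desalt. Label 100 to 200 µg per channel with TMTpro in HEPES, avoiding Tris, and randomize channels. Confirm labeling above 95% before quenching and pooling.

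Keep 5% for total proteome, enrich the rest by Fe-NTA, and collect about 12 high-pH fractions. Analyze with limma, requiring localization probability above 0.75. Involve your facility before growing the cells.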